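Anyone printing gene-delivery vectors as small islands would assume that a rinse makes the array cleaner. I read that it can instead increase the number of cells carrying a neighbouring island's construct. Possibly the moving liquid transports vector or barely attached cells, though that explanation is untested.

My other reading concerned ionic liquids deposited on thin carbon coatings. At larger doses, the liquid can push the carbon aside or lift it, so that droplets are measured on the underlying support. Verifying the coating beforehand gives no warning. In both cases, an arrangement is trusted after a wet step that may have changed it.

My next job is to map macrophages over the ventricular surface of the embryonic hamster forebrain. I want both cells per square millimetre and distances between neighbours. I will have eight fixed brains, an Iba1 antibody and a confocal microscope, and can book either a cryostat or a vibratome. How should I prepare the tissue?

I need the original pattern of things that just sit on a surface, and liquids can both thin and redistribute such a pattern. Macrophages could come away like the carbon, then settle elsewhere as the printed vector may. I would record too low a density, and perhaps mistake heaps of displaced cells for biological clusters. Unlike the array makers, I can't omit rinsing, because immunostaining requires it.

In mouse embryos, mounted cryosections suffer this loss and displacement, while re-embedded thick slices stay close to the living picture. I can only suspect that hamsters behave alike. I'll embed brains with the ventricles sealed, cut 500 µm vibratome slices, and promptly drop agarose over each. After setting it under a coverslip and removing the glass, I'll stain through the gel. In a pilot, I'll compare densities with cryosections and inspect the slices for bald patches and clumps. I'll then map only evenly labelled depths, clear of the cut faces.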